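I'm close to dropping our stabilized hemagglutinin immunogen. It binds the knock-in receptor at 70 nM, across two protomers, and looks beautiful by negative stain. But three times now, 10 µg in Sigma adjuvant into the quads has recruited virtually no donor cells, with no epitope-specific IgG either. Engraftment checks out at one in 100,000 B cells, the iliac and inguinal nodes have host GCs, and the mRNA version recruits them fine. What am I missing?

My best bet is the route, so I wouldn't drop it yet. A soluble trimer in Sigma adjuvant can barely prime rare precursors from muscle, yet work intraperitoneally. That may not hold for HA, so test it: mix 10 µg in 100 µL PBS with 100 µL adjuvant for at least 25 minutes and inject intraperitoneally. Keep intramuscular protein as a route control and mRNA as the positive control. Read donor and HA-binding host GC cells in spleen and nodes at days 8 to 10, plus epitope-specific IgG.

The trimer may open in adjuvant or muscle, destroying your cross-protomer epitope. Negative stain in buffer would miss that, and host GCs may be responding to the exposed base, tag or trimerization domain. Hold protein with and without adjuvant at 37°C for 1 and 24 hours, then measure knock-in Fab binding by capture ELISA or BLI, normalized to an assembly-independent antibody. Loss only in adjuvant calls for a different adjuvant, while loss in both calls for more stabilization, such as an interprotomer disulfide.

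If binding survives but both routes fail, suspect avidity. If your mRNA encodes membrane-anchored HA, it presents a dense array for days, whereas soluble trimer gives a brief, low-valency pulse. Put the trimer on ferritin or mi3, and compare particle and soluble trimer at 10 µg HA, subcutaneously with a saponin adjuvant such as SMNP.

If those fail, raise precursors to one in 10,000 and dose intraperitoneally to see whether you're just below threshold, or prime with mRNA and test the protein as a boost.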